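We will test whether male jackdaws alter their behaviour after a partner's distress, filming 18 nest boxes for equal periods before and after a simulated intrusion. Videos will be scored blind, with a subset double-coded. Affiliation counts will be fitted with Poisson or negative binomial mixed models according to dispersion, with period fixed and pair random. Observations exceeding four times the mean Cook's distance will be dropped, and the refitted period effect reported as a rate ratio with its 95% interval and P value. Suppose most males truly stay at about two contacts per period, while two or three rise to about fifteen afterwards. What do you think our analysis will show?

It helps to put rough totals on your scenario. Eighteen males at two contacts each give about 36 contacts beforehand. With two or three rising to fifteen, you get 62 to 75 afterwards, a raw rate ratio of about 1.7 to 2.1. The whole increase sits in two or three of your 36 observations.

Now set that against the exclusion rule. Four times the mean Cook's distance is one ninth of the summed distances, so any point carrying more than about 11% of the total goes. Ordinary counts scatter by about 1.4 around two, while the responders sit thirteen higher and drive the period coefficient. They will very probably cross that threshold. The pair effect cannot fully absorb them, because the same males were low beforehand, and it may get their baseline counts flagged too. A negative binomial model softens their influence, but the cutoff is relative, so they should still stand out.

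After deletion, you are comparing about two contacts with about two. With roughly 30 to 36 contacts left in each period, the standard error of the log rate ratio is about 0.25. The full data would not necessarily have been significant, since a Poisson fit could overstate the evidence and a model allowing for the uneven response could be borderline. Deletion, however, removes the estimated increase itself.

I expect you to report a rate ratio near 1, with a 95% interval of roughly 0.6 to 1.6 and a nonsignificant P value, misleadingly suggesting no response when a few males increased about sevenfold. Keep all counts verified on video in the primary analysis, plot each male's paired values, and allow the period effect to vary among pairs if the data support that fit. Use the Cook's distance refit only as a sensitivity analysis showing that the increase rests on a minority.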